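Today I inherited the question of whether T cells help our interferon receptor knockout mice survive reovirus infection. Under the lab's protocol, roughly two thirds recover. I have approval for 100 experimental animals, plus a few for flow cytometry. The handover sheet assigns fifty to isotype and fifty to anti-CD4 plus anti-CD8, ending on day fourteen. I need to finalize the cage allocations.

I'll make four groups of 25: isotype, anti-CD4, anti-CD8, and both. A remaining subset might cause damage, so doubly depleted mice could outlive singly depleted ones and falsely reassure me. Models disagree on this, so I'll check by comparing those arms directly, correcting for multiple tests.

Each depletion also gets a log-rank test against isotype at 0.05/3. These numbers reliably detect only a large fall, to about one fifth surviving. Before dismissing T cells, I'll inspect confidence intervals, daily weights, and survivors' tissue virus at three weeks, maintaining depletion throughout.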